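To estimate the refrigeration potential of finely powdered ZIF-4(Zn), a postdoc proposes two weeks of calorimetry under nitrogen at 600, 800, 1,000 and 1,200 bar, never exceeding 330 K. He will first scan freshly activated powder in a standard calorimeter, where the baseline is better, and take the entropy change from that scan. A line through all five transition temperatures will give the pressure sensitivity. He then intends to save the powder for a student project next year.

This plan would combine the properties of two materials. After such nitrogen runs, ZIF-4(Zn) transforms about 50 K higher at ambient pressure, and its entropy change per total mass is roughly ten times smaller. The fresh point would inflate his slope, and the fresh entropy change would greatly overstate what the pressurized powder delivers. Staying below 330 K is no protection. Changes begin within hours, and prolonged runs produce a dense polymorph that ordinarily needs more than 620 K.

I would revise the work as follows.

1. Record a wide ambient scan and a room-temperature diffraction pattern before and after the full protocol. Extend the scan far enough to catch a weak, displaced peak. A shift, a smaller peak or new reflections means the recovered powder gets its own dataset.
2. Repeat the ambient scan after progressively longer exposures, and pair the pressure results with the post-exposure measurement.
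3. Fit dT/dp to the four pressurized points. Leave out even the recovered powder's ambient point, which falls below their trend. Check the slope and heat with isothermal pressure sweeps.
4. Use diffraction to estimate the mass fraction d of dense polymorph, which takes no part in the transition, and the fraction u of framework that stays untransformed on cooling. Calculate f = 1 − d − u.
5. Report the exposed powder's ΔS per total mass alongside ΔS/f. If u cannot be measured after exposure, use the fresh value. The corrected result is then a lower bound, as long as the two inactive fractions do not overlap.
6. Remeasure before the student starts, since the heat declines further over a year or more of storage and reuse. Characterize any replacement batch separately, as exposed batches differ by tens of kelvin.

He should keep the booking, add these measurements and base the refrigeration estimate entirely on the exposed powder.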